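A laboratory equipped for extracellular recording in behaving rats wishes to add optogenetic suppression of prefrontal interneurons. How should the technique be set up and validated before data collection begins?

A sound starting point is an AAV expressing eArchT3.0 under the mDlx enhancer, which targets interneurons in wild-type rats, with a fibre attached to the existing electrodes. A Cre line is preferable when one subtype matters. Jaws with red light reaches larger volumes, while stGtACR2 needs less power but can trigger spikes at light onset.

For prelimbic cortex, inject about 500 nl at 100 nl/min, roughly 3.0 mm anterior to bregma, 0.6 mm lateral and 3.5 to 4.0 mm below the skull. Use a titre of a few times 10¹² genomes/ml, wait ten minutes before withdrawing, and allow three to four weeks for expression. Check two or three pilot rats for spread, cell health and overlap with GABA or GAD67 staining before implanting a cohort.

Fix a 200 µm fibre 300 to 500 µm above the recording sites, and connect a 532 or 561 nm laser through a combined optical and electrical commutator. Measure each implant's transmission before surgery and patch cord output before every session. Cover the junction with black tubing so that the light cannot become a cue.

Validate in awake animals, recording a baseline before any illumination. Use pulses of 0.5 to 1 s, starting below 1 mW and rising through about 1, 3, 5 and 10 mW only as needed, giving 50 trials each, 10 s apart. Success means that some units fall silent or slow markedly within about 10 ms, and neighbouring pyramidal cells then fire more. Stop at the lowest power that achieves this, and retest at the intended duration, watching for rebound and epileptiform activity. Excessive suppression may leave cortex persistently bursty, compromising light-off trials too. This varies between laboratories and may not apply to rat prefrontal cortex, so check that light-off firing rates and burstiness still match the baseline after calibration and at the session's end. An absent effect most often reflects poor expression or fibre placement, which histology will distinguish.

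Finally, run the same protocol in fluorophore-only rats, because heating alone can suppress firing. Compare spike waveforms with and without light so that artefacts or sorting failures are not mistaken for silencing. Data collection can begin once suppression is reproducible in about three rats and absent in controls, typically after three months.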